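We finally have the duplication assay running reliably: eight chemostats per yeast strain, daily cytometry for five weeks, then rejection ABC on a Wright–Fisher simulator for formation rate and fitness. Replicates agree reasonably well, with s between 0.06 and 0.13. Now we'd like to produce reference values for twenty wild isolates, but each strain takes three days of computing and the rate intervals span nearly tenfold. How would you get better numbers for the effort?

First switch to a chemostat simulator with overlapping generations, nutrient-limited growth and start-up. Near s = 0.1, Wright-Fisher can fit well and recover s yet overestimate rates roughly three- to fivefold, with intervals that miss the truth. Your factor may differ, so to keep Wright-Fisher, fit it to chemostat simulations with known rates across your range of s and divide out the bias.

Then replace rejection ABC with neural posterior estimation, using the Python sbi package. Train once on perhaps 100,000 simulations and reuse the network for every isolate sharing those conditions. Fit replicates separately, summarise per strain, and check interval coverage on chemostat simulations. Expect lower rates than your ABC results.

Rates may stay broad because they trade off against fitness and duplications present at inoculation. Measure that starting fraction, and compete a few duplication clones per isolate against their ancestor to pin down s, though this won't validate the rate.

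Before scaling up, simulate four vessels for three to four weeks. If precision holds, spend the freed capacity on those competitions, and include a common reference strain in every batch.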